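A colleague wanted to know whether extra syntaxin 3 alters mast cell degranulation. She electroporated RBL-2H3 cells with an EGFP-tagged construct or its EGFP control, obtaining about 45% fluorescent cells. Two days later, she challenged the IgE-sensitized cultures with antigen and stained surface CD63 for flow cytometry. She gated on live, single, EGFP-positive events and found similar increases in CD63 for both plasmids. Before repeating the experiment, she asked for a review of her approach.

Keep comparing the constructs within the EGFP-positive gate. A transfection rate of 45% causes trouble when the signal comes from a whole well, as with released enzyme, because nonexpressing neighbors hide roughly half of any change. Such assays can benefit from a day of G418, begun 24 hours after electroporating a neomycin-resistance plasmid. Here, the cytometer measures each cell separately, and her gate already excludes those neighbors. They cannot explain the similar responses, so drug treatment is unnecessary. She should repeat the same protocol with independent electroporations and matched unstimulated samples.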